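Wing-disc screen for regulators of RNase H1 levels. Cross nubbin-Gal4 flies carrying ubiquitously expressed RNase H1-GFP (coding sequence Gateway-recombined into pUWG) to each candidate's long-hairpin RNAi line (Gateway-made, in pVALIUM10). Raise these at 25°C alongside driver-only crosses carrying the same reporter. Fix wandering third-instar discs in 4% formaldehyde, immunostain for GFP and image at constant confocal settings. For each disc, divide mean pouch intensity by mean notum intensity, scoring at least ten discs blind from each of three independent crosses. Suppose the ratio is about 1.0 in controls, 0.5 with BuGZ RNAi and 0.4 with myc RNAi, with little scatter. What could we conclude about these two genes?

The signal begins as a reporter transcript, which contains more than RNase H1 and GFP. Gateway recombination leaves attB sequences of roughly 25 bases flanking the insert, and these are transcribed. The pVALIUM10 hairpins were also made by Gateway recombination and carry matching sequences in their double-stranded RNA. Dicer can therefore generate small interfering RNAs against the reporter itself, whichever gene the hairpin was designed to target. The shared stretches are short, but a 21-base match suffices, and a strongly expressed hairpin could plausibly halve the message.

That loss would occur only in the pouch, where nubbin-Gal4 is active. The notum keeps its transcript, and driver-only controls make no hairpin, so neither corrects for it. Blinding and independent crosses would simply reproduce it.

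Surviving message must then be translated. Myc depletion reduces ribosome production and cell size, while BuGZ depletion disturbs mitosis, so either could lower pouch signal without specifically regulating RNase H1. Fixation, staining and imaging act on both regions together, and the control ratio of 1.0 argues against a large bias there.

Neither gene can yet be called a regulator of RNase H1. Similar decreases with two unrelated hairpins are most likely due to direct silencing through the shared attB sequences. The deciding control is an irrelevant Gateway-made pVALIUM10 hairpin, which should also lower the ratio if this is the cause. Both genes should then be retested with non-Gateway short hairpins, such as VALIUM20 lines, alongside a GFP-only reporter with the same promoter and, ideally, a measurement of endogenous RNase H1.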